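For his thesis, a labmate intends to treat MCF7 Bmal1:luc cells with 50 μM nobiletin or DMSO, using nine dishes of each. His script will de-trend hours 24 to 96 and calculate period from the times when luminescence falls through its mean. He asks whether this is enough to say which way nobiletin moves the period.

It is not enough. Under these conditions, falling crossings can indicate lengthening while troughs and rising crossings indicate shortening. Whether shifting waveforms or unreliable comparison rhythms are responsible is unsettled. His script should report the fraction of each group passing an FFT rhythmicity test, then add periods from peaks, troughs, rising crossings and a damped cosine. Each of the five nobiletin-minus-DMSO differences needs its own Bonferroni-corrected permutation test. If significant differences oppose each other, he should repeat with rhythmic dishes only, treating any new agreement as tentative. If opposition persists, his thesis should claim no direction.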